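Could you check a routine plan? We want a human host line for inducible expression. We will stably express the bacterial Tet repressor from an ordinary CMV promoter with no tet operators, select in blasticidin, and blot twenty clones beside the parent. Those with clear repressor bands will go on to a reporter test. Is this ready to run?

You are choosing repressor clones by abundance before testing function, which is risky if some working clones lack the expected gain. That can happen with the clock repressor CRY1. Its total protein can drop below parental in clones that repress well, probably because it shuts down its native gene and its protective partners.

That requires a route by which the protein's activity cuts its own supply. Yours has none. Human cells have no native Tet repressor to lose, and your promoter lacks the operators through which it acts. A band is therefore a sensible sign of a useful clone.

Go ahead as written. Load equal amounts, keep the clones with clear full-length bands, and run your reporter test on those.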